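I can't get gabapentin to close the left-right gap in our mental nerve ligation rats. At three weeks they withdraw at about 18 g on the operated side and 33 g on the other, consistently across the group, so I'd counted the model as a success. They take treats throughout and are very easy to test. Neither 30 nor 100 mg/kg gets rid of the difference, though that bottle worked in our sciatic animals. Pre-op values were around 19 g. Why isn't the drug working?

There may be no allodynia for gabapentin to reverse. Your operated side hasn't changed (19 g before, 18 g now, both ordinary for feeding rats). The gap comes from the other side rising to 33 g, which can happen after mental nerve injury in rats tested while eating, and mimics hypersensitivity.

The cause is uncertain, but I see two main possibilities:

- The rats have become more tolerant through habituation, growth or food reward suppressing pain. That should lift both sides, so the operated side could be relatively sensitive, or simply a side they dislike having approached since surgery.
- The ligation produced little hypersensitivity, or a mixture of numbness and tenderness. Tight ligation can denervate the test site, so check the ligature and map the surrounding skin.

Shams tested identically are the deciding comparison. If they stay near 19 g, as I'd expect, the contralateral rise is what needs explaining. If they sit near 33 g bilaterally, your operated side is relatively hypersensitive. If they show the same gap, suspect the surgery or a side bias in testing.

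First, retest blind, alternating the starting side, with fasting and treats unchanged and filaments reaching 40 g. Then try without treats, though those values won't be comparable with your baselines. Also replot your drug data for each side against vehicle, because sedation at 100 mg/kg or altered appetite can shift both thresholds and preserve the gap.

I wouldn't increase the dose. If you have no shams, add them to the next cohort, with acetone (every few days, as cold sensitivity can be brief) or an operant feeding test. Retry gabapentin once the operated side is more sensitive than its baseline and shams.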